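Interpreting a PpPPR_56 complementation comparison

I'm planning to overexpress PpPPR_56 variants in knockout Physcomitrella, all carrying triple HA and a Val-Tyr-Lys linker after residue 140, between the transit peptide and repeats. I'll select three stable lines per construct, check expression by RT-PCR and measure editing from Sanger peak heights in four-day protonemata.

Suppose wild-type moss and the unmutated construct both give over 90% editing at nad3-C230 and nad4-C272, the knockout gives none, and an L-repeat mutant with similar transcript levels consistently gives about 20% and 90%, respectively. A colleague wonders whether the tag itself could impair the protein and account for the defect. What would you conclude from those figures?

I first ask what separates the mutant from its proper comparator, the unmutated construct. Both carry the same triple HA and linker at the same position in the same knockout background. An insertion there could conceivably disturb import or folding, but to explain the result alone it would have to pull nad3 editing down to about 20% in the unmutated lines too. Those edit above 90%.

Does the tag's effect really cancel, though? Editing near its ceiling under overexpression could hide a modest tag penalty, which might make a second impairment look larger. That limits how literally I would transfer the 20% figure to an untagged protein, but the mutation would still be what causes the drop. Nothing here suggests a specific interaction between the upstream tag and the altered repeat.

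I also consider that similar transcript levels needn't mean similar amounts of mitochondrial protein. Still, 90% editing at nad4 shows that the mutant is made, imported and catalytically competent. Reduced abundance could contribute if nad3 needs more protein than nad4, so I wouldn't claim a particular RNA contact from these figures. The gap of roughly 70 points is far beyond ordinary Sanger peak error, and its consistency across lines argues against an insertion-site accident.

I would conclude that the L-repeat mutation strongly impairs editing at nad3-C230 while largely sparing nad4-C272 under these conditions. The tag alone does not account for the defect, and the tagged, unmutated construct is already the control that answers your colleague.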